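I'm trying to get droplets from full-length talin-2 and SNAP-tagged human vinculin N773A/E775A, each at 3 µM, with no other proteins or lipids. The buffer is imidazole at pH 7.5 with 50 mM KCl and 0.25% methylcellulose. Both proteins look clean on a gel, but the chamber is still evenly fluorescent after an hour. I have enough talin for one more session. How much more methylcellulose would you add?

Change the vinculin before spending that talin. Add K944Q, R945Q and K1061Q to your full-length N773A/E775A construct. Vinculin's head grips its tail through two contacts, and your mutant weakens only one. Although it is called activated, it remains too closed to condense autoinhibited talin-2 in this buffer. The three tail substitutions disrupt the remaining contact. Don't switch to the D1 fragment, which binds talin but gives no droplets. Keep methylcellulose at 0.25% and repeat with the fivefold mutant, titrating around your present concentration and running the old protein alongside it.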